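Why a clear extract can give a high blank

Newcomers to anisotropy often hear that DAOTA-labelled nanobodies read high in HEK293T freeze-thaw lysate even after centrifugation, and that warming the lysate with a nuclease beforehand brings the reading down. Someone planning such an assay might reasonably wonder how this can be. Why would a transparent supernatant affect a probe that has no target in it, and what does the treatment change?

Centrifugation removes debris but leaves soluble DNA and RNA, the probable source. They might raise viscosity and slow tumbling, or bind the dye or nanobody. What is established is that the whole treatment lowers background; warmth may itself degrade or precipitate interfering material.

When a control probe reads above buffer, incubate magnesium-containing lysate with UltraNuclease (2 µL per 10^7 cells) for 1.5 hours at 37 °C, then spin. Run iced and enzyme-free warm portions to separate the contributions. Do this before blaming the optics, and base detection limits on matched, treated, target-free lysate.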